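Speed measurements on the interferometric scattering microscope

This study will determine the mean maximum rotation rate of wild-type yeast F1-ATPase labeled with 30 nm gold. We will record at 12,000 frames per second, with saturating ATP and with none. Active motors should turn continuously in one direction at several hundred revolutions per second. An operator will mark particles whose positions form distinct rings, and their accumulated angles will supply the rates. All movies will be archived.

The operator's choice of rings decides which motors represent the population. With 60 nm gold on this enzyme, hand selection plus angle timing yields a maximum speed about 20% below spectral selection and measurement. If that carries over to our probe and optics, our mean would come out low, so we will check first.

We will track every particle, discarding pairs and jumping tracks. The two-sided power spectrum of x + iy gives forward power F and reverse power R. Between 10 Hz and half the frame rate, rotors must have sum(F − R)/sum(F + R) of at least 0.15 overall and 0.2 while spinning. A Gaussian covering at least 80% of the area under F − R gives speed at its center. ATP-free movies will gauge false positives.

We will first measure the marked particles by both angle and spectrum, omitting traces with over 2% of points inside one-third of the orbit radius. Disagreement will prompt inspection of center crossings, pauses and frame rate. Next we will compare their spectral speeds with those of all other rotors, pooling enough to resolve 20%.

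If the marked particles are slower, we will adopt spectral selection. If both comparisons agree, the operator's method stays.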